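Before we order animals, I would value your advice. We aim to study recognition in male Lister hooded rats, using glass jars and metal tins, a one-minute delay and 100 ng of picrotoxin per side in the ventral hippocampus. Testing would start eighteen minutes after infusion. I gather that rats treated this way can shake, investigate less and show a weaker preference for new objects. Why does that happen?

Picrotoxin blocks GABA-A inhibition, and even your dose can provoke seizure-related shakes in most of these rats, and sometimes convulsions, without aversive stress. It also reduces sampling. The route to weaker preference is less clear: perhaps seizure-related activity interferes, perhaps the rats inspect too little, or perhaps disinhibition upsets recognition or novelty processing itself.

Results are mixed between labs, so begin with a small run against saline. Watch for signs for 30 minutes, and measure sampling, line crossings, time at each object and (novel − familiar)/(novel + familiar).

If side effects emerge, stepping down the dose and equating sampling time may help. Preference that stays low once signs, poor sampling and hyperactivity are absent points to a real deficit as the likeliest answer. Recovery tells you less, since the disinhibition is weaker too.

If hippocampal dependence is part of your claim, counterbalance saline with dorsal muscimol at 500 ng per side, which impairs preference even at your delay.

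Order the pilot animals now, and choose the main dose from their results.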